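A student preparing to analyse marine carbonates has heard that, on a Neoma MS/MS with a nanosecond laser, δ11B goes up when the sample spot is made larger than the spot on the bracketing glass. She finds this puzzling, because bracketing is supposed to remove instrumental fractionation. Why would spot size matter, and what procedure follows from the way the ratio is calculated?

Bracketing removes only the fractionation that sample and standard share. Let S and G be the true 11B/10B ratios of sample and glass. Ablation, transport, ionisation and transmission multiply them by overall factors a and b, so the instrument records aS and bG. With the glass's accepted delta value, δg, we calculate:

δ11B = 1000 × [(aS/bG)(1 + δg/1000) − 1].

This is correct only if a equals b. The rise tells us that a/b exceeds one when the sample beam is the wider of the two.

The physical cause is unsettled. Wider beams may make coarser aerosol. They also deliver more mass, so the best rival explanation is plasma loading that acts differently on this instrument. The usual loading model predicts a fall, as seen on Neptunes, and would give her the wrong sign. Down-hole fractionation is unlikely, because shallow transects show the rise as well as spots.

The same procedure follows whichever cause is right.

First, match the beams within 10 μm and use identical laser settings, which avoids the rise. Both at 50 μm or both at 80 μm, with about 4.5 J/cm² and 12 Hz, should give accurate means.

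Second, aim for about 40 mV of 11B or more, where reproducibility is typically better than 1‰.

Third, test a/b on her own unit and tuning. With the glass diameter fixed at d, she should run interleaved triplicates of a homogeneous, boron-rich carbonate standard at 0.71d, d and 1.41d, giving half, equal and double the area.

Fourth, subtract the accepted δ11B from each mean. Subtracting the matched result would merely assume that a equals b at that size.

Fifth, for very fast-ablating samples, confirm matched-beam accuracy with a standard that ablates similarly.

When she needs more signal, she should enlarge both beams together as far as 80 μm, and verify accuracy before going further.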